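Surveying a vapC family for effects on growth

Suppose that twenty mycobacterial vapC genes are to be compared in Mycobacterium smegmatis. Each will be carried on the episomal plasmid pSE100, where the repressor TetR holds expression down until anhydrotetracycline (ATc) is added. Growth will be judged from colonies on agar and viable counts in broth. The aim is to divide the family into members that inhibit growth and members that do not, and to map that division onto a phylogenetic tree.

A sound classification requires transformation into cells lacking TetR as well as induction. The transformation assay detects the inhibitors that ATc reveals, together with a minority that it misses. Rv3320c belongs to that minority: it appears inactive on induction, but depresses M. smegmatis transformation a thousandfold or more in the repressor's absence. Incomplete relief of repression is one possible reason, and greater vulnerability of cells establishing a plasmid is another.

1. Transform TetR-free cells with every construct, whatever its response to ATc. Transform the same batch with an equal mass of empty vector.

2. Calculate relative yield as (construct colonies per microgram) / (empty vector colonies per microgram). Expect 0.001 or less from an inhibitor. Other constructs can fall to about 0.1, so a tenfold loss does not identify one.

3. Introduce the same DNA preparations into cells carrying TetR, and plate without ATc. Good recovery here excludes poor DNA as the cause of a low yield in step 1.

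4. Spot tenfold dilutions of these TetR transformants on agar containing 0 to 50 ng/mL ATc. When inducing in broth, sample within hours, because viable counts can recover within a day.

5. Where a negative matters to the conclusions, sequence the promoter and insert from transformants. Compare tagged protein with a known inhibitor by Western blot, as some proteins remain scarce even without repression.

Two negative assays do not prove that a gene is non-toxic. Rv0627 and Rv2010, for example, remain negative on pSE100 although they are toxic in other expression systems.

On the tree, mark a gene as inhibitory when either assay is positive, and indicate which. Reserve the description "negative at the expression achieved" for genes that show no inhibition in either.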